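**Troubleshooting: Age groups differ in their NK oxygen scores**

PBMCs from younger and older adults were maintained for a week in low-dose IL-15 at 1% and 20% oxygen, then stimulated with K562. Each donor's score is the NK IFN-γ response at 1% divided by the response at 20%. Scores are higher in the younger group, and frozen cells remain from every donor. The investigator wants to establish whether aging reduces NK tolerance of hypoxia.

The usual first move is to test the scores statistically and add donors. That cannot separate oxygen tolerance from growth. Over a week, normoxic NK cells divide and their IFN-γ output falls, so a faster-growing group can score higher purely through a smaller denominator.

**Check:** Plot the 1% and 20% responses separately, each minus its unstimulated background. Suspect the controls if the age difference lies mainly at 20%.

**Fix:** Thaw whole PBMCs, add a division tracker, and harvest on days 3 and 7. Stimulate for five hours at the culture's oxygen level and recalculate the scores. Base the age comparison on day 3, when suppression of IFN-γ and CD107a should be visible. On day 7, compare cells that have divided equally often. If the gap contracts, proliferation is a likely contributor. Support for this explanation is limited, so start with a few donors per group.

**Before concluding:** Assay K562 death in both groups. Hypoxic killing remains depressed at one week, even when CD107a has drawn level and IFN-γ looks strong.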